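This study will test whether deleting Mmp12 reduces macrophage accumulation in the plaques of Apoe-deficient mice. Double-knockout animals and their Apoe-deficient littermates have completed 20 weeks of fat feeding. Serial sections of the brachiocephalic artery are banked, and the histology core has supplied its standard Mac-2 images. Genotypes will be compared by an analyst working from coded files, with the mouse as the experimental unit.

The primary outcome will be CD68-positive area as a percentage of plaque area, measured on banked sections. The core's images cannot supply total content, because Mac-2 detects only macrophages bearing galectin-3. That share declines as lesions mature, and removing MMP12, which cleaves galectin-3, can raise it and conceal a loss of macrophages.

The secondary outcome will be f, defined for each mouse as double-positive cells divided by all CD68-positive cells. We will count entire plaques in four sections co-stained for CD68, galectin-3 and nuclei, and compare f between genotypes as a measure of phenotype.

As a consistency check only, we will multiply the knockout-to-control Mac-2 ratio by our own f(control)/f(knockout) and expect approximate agreement with the CD68 ratio.

Overlap of CD68 with smooth muscle actin will be recorded, although cell origin cannot be assigned without lineage tracing. Any claim about stability will require collagen, smooth muscle and necrotic core measurements. Should CD68 staining fail, we will report Mac-2-positive area and declare total macrophage content undetermined.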